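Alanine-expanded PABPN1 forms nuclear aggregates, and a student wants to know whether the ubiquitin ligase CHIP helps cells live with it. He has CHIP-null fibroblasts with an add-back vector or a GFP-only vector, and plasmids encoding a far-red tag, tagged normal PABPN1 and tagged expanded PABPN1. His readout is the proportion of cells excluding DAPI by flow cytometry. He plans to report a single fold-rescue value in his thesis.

Build the fold rescue from viabilities divided by each line's reagent-only value, and calculate it for the control plasmids as well. The reason emerges from tracing where the deaths come from.

A well given reagent without DNA has viability R, reflecting handling alone. A tag well, with viability T, also bears the burden of taking up DNA and making extra protein. An expanded-PABPN1 well, with viability E, bears the effects of PABPN1 on top. In either line:

E/R = (E/T) × (T/R)

Now define F(x) as the add-back line's value of x divided by the null line's value. It follows that:

F(E/R) = F(E/T) × F(T/R)

Conventional tag normalisation reports F(E/T). It equals the total rescue only when F(T/R) is one, meaning that the tag burdens both lines equally. Cells lacking a quality-control protein may violate precisely that condition. Should the tag cut survival to a third in null cells only, the reported rescue would be three times too small. Normal PABPN1 is open to the same problem as a denominator.

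To obtain the terms, he should:

1. Run R, T, E and normal-PABPN1 wells in both transduced lines. Parental null and wild-type cells are useful additions, since the GFP vector may create a sensitivity of its own.
2. Collect DAPI readings that include 48 hours, using the far-red gate everywhere except R, and then cross-check with uniform gates.
3. Look for line differences in raw R, and divide every construct by it.
4. Use F(E/T) if T/R is approximately one in every line. Failing that, he should report F(E/R), its two factors and the control viabilities.
5. Interpret rescued controls as a sign of broad protection against expression stress, reserving claims about the alanine expansion for a difference between expanded and normal PABPN1.

How widely control toxicity occurs across genes is not established. His own T/R values are the test for CHIP.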